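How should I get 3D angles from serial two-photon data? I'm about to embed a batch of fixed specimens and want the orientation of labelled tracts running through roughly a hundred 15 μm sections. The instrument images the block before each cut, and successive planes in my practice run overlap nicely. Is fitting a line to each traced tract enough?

Adjacent block-face planes can agree within 20 μm while the ends of the stack are up to a few hundred microns out of register. This drift can favour one axis, so your line fit would report it as tilt. Registering on tissue won't help, because a slanted tract and a sliding image look alike.

Add fluorescent agarose spheres, about 90 μm wide, to your embedding medium, enough for a few hundred per plane. Every slice through a sphere has the same lateral centre, so any apparent movement measures misalignment.

Fit each centre and its uncertainty σ, then pair beads across cuts by nearest neighbour. For each pair in planes i and j, write r = (x_i − x_j) − (d_i − d_j). Pin one offset at zero and minimise Σr²/(σ_i² + σ_j²) over all offsets d at once. Repeat for y, subtract the offsets, and then fit your lines.

The drift size is known from just one setup, so measure yours. Beads left out of the fit should show no consistent lean afterwards.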